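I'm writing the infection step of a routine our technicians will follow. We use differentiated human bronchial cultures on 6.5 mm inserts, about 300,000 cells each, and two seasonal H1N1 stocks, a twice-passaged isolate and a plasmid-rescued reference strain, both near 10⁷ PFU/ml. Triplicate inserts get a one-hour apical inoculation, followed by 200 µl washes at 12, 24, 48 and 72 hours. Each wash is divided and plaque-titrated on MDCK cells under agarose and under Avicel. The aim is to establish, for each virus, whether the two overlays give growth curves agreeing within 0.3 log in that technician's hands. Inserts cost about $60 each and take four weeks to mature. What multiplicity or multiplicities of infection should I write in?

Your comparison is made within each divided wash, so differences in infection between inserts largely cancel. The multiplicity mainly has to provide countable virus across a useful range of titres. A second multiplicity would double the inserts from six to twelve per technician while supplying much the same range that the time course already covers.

A difference between the stocks would matter only if it could reach one overlay without reaching the other. The passaged isolate may carry more defective interfering particles than the rescued strain, and that could depress its growth at some doses. If you were ranking the viruses for fitness, you would have to deal with that. Here each virus is compared with itself, and a wash with a lowered titre goes under both agarose and Avicel. Any tendency to form less visible plaques under one of them is exactly what you want the routine to reveal.

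The customary multicycle dose will therefore serve. At 0.01 PFU per cell, each insert receives 3,000 PFU, which should establish infection reliably and leave room for titres to rise over 72 hours. The 12-hour wash may be sparse, and with ten plaques under each overlay, counting error alone gives a standard deviation of about 0.2 log in their difference. Have technicians leave a wash out of the judgement when neither overlay yields about fifty plaques.

Write in a single multiplicity of 0.01 for both viruses, delivered as 100 µl at 3 × 10⁴ PFU/ml to each of three inserts per virus.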